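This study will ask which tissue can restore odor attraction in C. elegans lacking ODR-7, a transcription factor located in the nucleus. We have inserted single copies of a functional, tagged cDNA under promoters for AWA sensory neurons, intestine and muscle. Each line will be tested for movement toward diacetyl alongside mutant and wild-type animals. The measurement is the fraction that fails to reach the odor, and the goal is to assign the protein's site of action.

We will interpret rescue conventionally, as evidence that the protein acts in the expressing cells.

We considered whether protein made in one tissue could work in another. This concern applies to proprotein convertases, which enter the secretory pathway and can sometimes rescue from tissues without detectable substrate, as the intestine can in insulin-dependent dauer formation. Reports are mixed, and other phenotypes show tightly restricted rescue, so convertase work calls for its own check with several tissues and tissue-specific removal. ODR-7 is nuclear and regulates genes in the cell that makes it. That route to distant rescue is absent, and we will add no experiments to address it.

We will verify each expression pattern from the tag and score animals blind on separate days. For each line, we will report (M − T)/(M − B) with a confidence interval, where M, T and B are the failure frequencies of mutant, transgenic and wild-type animals. If attraction returns with the AWA construct alone, we will conclude that ODR-7 acts in AWA for this behavior.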